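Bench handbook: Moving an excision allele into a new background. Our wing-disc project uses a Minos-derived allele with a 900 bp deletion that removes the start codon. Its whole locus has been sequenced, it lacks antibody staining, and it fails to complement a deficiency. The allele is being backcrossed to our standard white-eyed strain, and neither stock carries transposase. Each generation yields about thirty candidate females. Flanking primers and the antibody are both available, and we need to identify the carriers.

Band size can mislead when fresh excision lines are being sorted, because each may carry an unknown lesion that abolishes protein without changing the PCR product. These crosses involve one characterized deletion and no new excisions. The only question is which females inherited it, so ordinary PCR genotyping is appropriate.

1. Mate candidate females individually and extract their DNA after they have laid eggs. This preserves the progeny of each fly tested.

2. Amplify with the flanking primers, including a known heterozygote, the background strain and a water blank. These show that both products amplify and reveal contamination.

3. Keep vials whose mother gives both the normal band and the band 900 bp shorter. The short product directly identifies the allele.

4. Discard vials whose mother gives only the normal band. She inherited the background strain's copy of the locus, so there is no reason to stain her offspring or sequence her introns.

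5. Repeat failed reactions, since an empty lane gives no genotype, and set up the next backcross from the carriers' progeny.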